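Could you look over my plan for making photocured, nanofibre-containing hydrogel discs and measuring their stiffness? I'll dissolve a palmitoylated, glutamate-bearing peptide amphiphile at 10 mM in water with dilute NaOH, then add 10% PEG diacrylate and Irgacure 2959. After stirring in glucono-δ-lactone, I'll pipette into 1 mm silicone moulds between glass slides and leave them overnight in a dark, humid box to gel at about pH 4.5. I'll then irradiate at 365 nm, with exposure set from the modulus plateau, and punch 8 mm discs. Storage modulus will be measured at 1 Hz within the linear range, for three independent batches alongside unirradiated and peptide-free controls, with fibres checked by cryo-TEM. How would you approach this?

The acrylate and initiator spend a night with everything else before curing, so the main question is whether they reach the lamp intact and in place.

Sodium hydroxide can hydrolyse PEG diacrylate's esters, but here it is dilute, largely consumed in deprotonating the peptide, and followed by the lactone. The long hold is mildly acidic, where those esters are quite stable. Addition of peptide groups to acrylate would matter with free thiols or unprotonated amines, but palmitoylation normally caps the N-terminus, glutamate supplies neither, and pH 4.5 suppresses such reactions anyway. Gluconic acid should not appreciably hinder radical curing, and the dark box prevents premature initiation.

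Silicone absorbs small hydrophobic molecules and supplies oxygen, which inhibits polymerisation. However, your broad faces are against glass, leaving silicone contact only at the rim, and Irgacure 2959 is fairly polar. Any undercured material should be concentrated in the margin left behind by punching. The fibres' palmitoyl cores could also take up some initiator, but they occupy well under one percent of the volume, as a rough estimate, so serious depletion is unlikely.

Irgacure 2959 absorbs weakly at 365 nm, which makes curing slow but favours even illumination through 1 mm. Ordinary slides transmit that wavelength well, and setting exposure from the modulus plateau accommodates modest losses from scattering and dissolved oxygen. PEG or its polymerisation could alter fibre assembly, which your cryo-TEM addresses. The unirradiated and peptide-free controls will show how the composite compares with each network alone, although the unirradiated gel may be fragile. Storage modulus at 1 Hz in the linear range is a suitable measure of their stiffness as prepared.

I would go ahead as planned. I am fairly confident that the remaining risks are small, and the order of steps sensibly lets the fibres assemble before the covalent network locks them in.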